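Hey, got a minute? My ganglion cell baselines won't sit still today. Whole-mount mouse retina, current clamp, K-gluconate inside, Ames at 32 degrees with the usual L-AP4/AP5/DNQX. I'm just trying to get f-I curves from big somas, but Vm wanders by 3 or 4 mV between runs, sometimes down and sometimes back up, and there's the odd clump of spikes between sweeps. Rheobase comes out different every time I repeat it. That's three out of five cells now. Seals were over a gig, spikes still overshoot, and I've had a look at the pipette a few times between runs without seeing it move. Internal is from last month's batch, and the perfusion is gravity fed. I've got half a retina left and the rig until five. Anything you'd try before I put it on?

If you're checking the pipette with visible light, try leaving that off first. Many big somas are ON sustained alpha cells (M4s), which express melanopsin and still respond in your blockers. A quick look can depolarise them and alter excitability for a minute or more, which would explain the wandering, spike clumps and shifting rheobase.

Mount the last half under dim red, use infrared if you have it, and shield the monitor. After break-in, wait five to ten minutes in darkness and collect your f-I curves at fixed intervals. Then record at zero current while taking one of your usual looks. A slow depolarisation that outlasts the lamp pretty much settles it. If the old piece is still on, try that now. If the cell instead dips and then bursts at lamp off, DNQX may be sparing some kainate-driven OFF input. Not every preparation shows this, so check by adding the kainate antagonist ACET (1 µM) if it's handy.

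If it drifts in darkness too, suspect the gravity feed changing bath level or temperature. Top up the reservoir, get a steady 3 to 5 mL/min and check that the ground is chlorided and submerged. I'd leave the internal until last, since a bad batch usually causes steady rundown.

Should a little drift remain, use bias current to start every run at the same voltage, say −65 mV, recheck bridge balance and log the current. That should still get you usable curves by five.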